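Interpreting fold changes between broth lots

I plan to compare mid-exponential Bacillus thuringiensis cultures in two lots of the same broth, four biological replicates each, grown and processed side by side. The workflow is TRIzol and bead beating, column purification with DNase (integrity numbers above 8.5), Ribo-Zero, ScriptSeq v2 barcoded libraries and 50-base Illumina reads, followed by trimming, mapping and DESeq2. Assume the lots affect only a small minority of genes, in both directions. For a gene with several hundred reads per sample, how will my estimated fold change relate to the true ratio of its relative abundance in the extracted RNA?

Your reference point is the extracted RNA, so anything left in unbroken cells or lost on the column is already outside the comparison. From there, Ribo-Zero removes ribosomal RNA and may take some messenger RNA with it. ScriptSeq fragments, primes, tags and amplifies sequences with unequal efficiency, and cleanup discards short pieces. Trimming and mapping then lose poor or ambiguous reads. Together, these steps could make one gene look severalfold more abundant than another.

For that to distort your fold change, however, a gene's recovery must differ between lots. If it is recovered at 30% in both, that factor cancels. The sequences are the same, the RNA is intact and the samples are processed together, so there is little reason for a lot-specific bias. Uneven ribosomal depletion would mainly change the number of useful reads, which size factors absorb.

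Normalisation is the other place a shift could enter. DESeq2 takes the typical gene as unchanged, which would mislead if much of the transcriptome moved in one direction. Your assumption of a few changes in both directions rules that out. Strictly, the result is relative to the bulk of unchanged transcripts, so a different ribosomal share would offset it from a ratio based on total RNA. A twofold offset would require the messenger fraction to double or halve, which is unlikely for mid-exponential cultures in two lots of the same broth.

Your estimate should therefore track the true ratio closely, with no material systematic compression or inflation. At several hundred reads, counting noise is roughly 4–6% per sample. If replicate variation is around 10–20%, four per group gives a rough standard error of 0.1–0.2 log2 units, so a true twofold change would usually read about 1.7 to 2.3. Optional fold-change shrinkage will pull noisy estimates somewhat towards no change.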